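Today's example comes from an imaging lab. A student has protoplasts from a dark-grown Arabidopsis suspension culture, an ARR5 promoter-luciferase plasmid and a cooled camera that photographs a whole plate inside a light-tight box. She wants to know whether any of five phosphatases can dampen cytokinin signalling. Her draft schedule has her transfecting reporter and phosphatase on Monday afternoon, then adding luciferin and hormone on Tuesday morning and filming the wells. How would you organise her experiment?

I would have her start filming on Monday, about six hours after transfection. By Tuesday the wells will already be bright, presumably with accumulated luciferase, and most of the induction will be masked. A longer exposure cannot help, because it collects that background too.

I would also add ARR2. The cells' own B-type regulators appear limiting, so with reporter alone, hormone may add less than a tenth to the total light. ARR2 enlarges that increment roughly tenfold or more, giving her something to inhibit.

So she transfects 200,000 protoplasts with 3 µg reporter, 1 µg ARR2 and 1–2 µg phosphatase plasmid, in four to six replicates with equal total DNA. Her controls omit the phosphatase or substitute the known inhibitor ARR22. At hour six she splits each sample, adds 200 µM luciferin and images every five minutes. At hour seven she adds 1 µM trans-zeatin or mock, then films for ten hours.

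Now integrate each well's post-treatment light and subtract mock from zeatin. Call that S. Inhibition is 1 − S(ARR2 plus phosphatase)/S(ARR2).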